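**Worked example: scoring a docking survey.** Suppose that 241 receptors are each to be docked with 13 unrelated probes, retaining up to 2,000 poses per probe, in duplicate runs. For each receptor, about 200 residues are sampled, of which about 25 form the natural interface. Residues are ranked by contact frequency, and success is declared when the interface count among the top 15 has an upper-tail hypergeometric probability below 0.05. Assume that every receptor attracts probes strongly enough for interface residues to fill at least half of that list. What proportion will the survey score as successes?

Under the null model, 15 residues are drawn from 200, of which 25 belong to the interface. The expected interface count is 15 × 25/200, or about 1.9. The upper-tail probability is roughly 0.10 for four or more hits and roughly 0.025 for five or more, so success requires five. Filling at least half of the list means at least eight hits, for which the probability is roughly 0.00007.

Small, discrete counts might seem to make this classification unstable, since one residue separates failure at four from success at five. However, the hypergeometric calculation is exact, and discreteness only makes the threshold somewhat conservative. A receptor with eight hits would have to lose four to fail. Ties at rank 15 or differences between duplicate runs might exchange a residue or two, which is too little, and the premise already guarantees eight. Variation in receptor size also has ample room: the interface would need to make up roughly 30% of the sampled residues, compared with the stated 12.5%, before eight hits lost significance.

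Docking itself does something besides ranking residues, because each pose touches neighbouring residues together. The top 15 will therefore tend to form patches, whereas the null model treats them as scattered draws. A randomly placed patch can reach five hits more often than the nominal probability suggests, so the p-values may overstate the evidence for interface preference. That matters when interpreting significance, but it changes neither the assumed counts nor the rule used to score them.

The survey will therefore score essentially 100% of receptors as successes, or all 241, in both runs. Each has at least eight interface residues in its list when only about five are needed.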